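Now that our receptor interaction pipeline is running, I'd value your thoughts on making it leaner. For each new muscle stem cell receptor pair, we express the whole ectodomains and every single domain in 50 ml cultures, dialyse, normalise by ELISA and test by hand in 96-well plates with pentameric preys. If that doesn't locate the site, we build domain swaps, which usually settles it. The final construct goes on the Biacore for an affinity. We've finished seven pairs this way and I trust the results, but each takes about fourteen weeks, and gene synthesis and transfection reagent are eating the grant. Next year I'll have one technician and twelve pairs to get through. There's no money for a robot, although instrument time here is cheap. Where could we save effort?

I'd scale down, synthesise less and move the Biacore ahead of the swaps.

1. Shrink cultures to 2 to 4 ml in 24-well deep blocks, cutting reagent use over tenfold. Reserve 50 ml for poor expressers and Biacore analyte.

2. Switch to PEI if you haven't, starting at 1 µg DNA and 3 µg PEI per ml.

3. Synthesise each ectodomain once and make variants by PCR and Gibson assembly, sequencing each one.

4. Use your cheap instrument time on every single domain, including plate negatives. A domain cut from a homodimer can be blank as both bait and prey yet bind on a chip, though how often is unclear. Capturing variants on a regenerable Biacore surface and injecting one purified, monomeric partner gives loading and binding together, potentially replacing the ELISA and plate. Include the whole ectodomain and a tag-only reference at matched molar loading. Saturable binding with near-intact affinity locates the main site and saves the swap round. Keep pentamers for the weakest pairs.

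5. Build swaps only for pairs still unresolved, using a nonbinding paralogue to preserve the context that isolated domains lose. For long ectodomains, swap blocks first. Keep truncations for receptors without a suitable paralogue.

6. Stop dialysing preys. Biotinylated baits still need free biotin removed, but a desalting plate does that in minutes. Normalise preys by reporter activity, and just confirm that baits saturate the well.

Run the twelve as three batches of four, after trying the lean version on one finished pair with existing plasmids, ideally a dimeric receptor that needed swaps. Keep the controls and the gel filtration before affinity measurements, since a little aggregate can badly distort a weak Kd.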